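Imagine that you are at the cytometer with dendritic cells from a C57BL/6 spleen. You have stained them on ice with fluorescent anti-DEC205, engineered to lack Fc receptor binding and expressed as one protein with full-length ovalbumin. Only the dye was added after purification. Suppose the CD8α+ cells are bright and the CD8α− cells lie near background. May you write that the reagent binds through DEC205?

You may, and I want you to see which detail permits it.

Had we chemically coupled the minimal epitope OVA257–264 to this antibody, brighter CD8α+ cells would not have settled the matter. That little peptide binds dendritic cells on its own account, cold or not, so part of the signal would have nothing to do with DEC205. Had we attached phosphorothioate CpG, we would have introduced another way of binding, and that one affects fusion proteins too. In either case you would need competitors, and an isotype with the same load, to untangle the picture.

Now look at what is in our tube. The antigen is whole ovalbumin, genetically fused, and there is no oligonucleotide. This construct shows no cargo-mediated binding on these cells, and excess unlabelled anti-DEC205 blocks it completely. We need not identify what the short peptide sticks to before relying on that.

So gate your live dendritic cells, compare the subsets against your routine controls, and record the staining as DEC205-specific.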